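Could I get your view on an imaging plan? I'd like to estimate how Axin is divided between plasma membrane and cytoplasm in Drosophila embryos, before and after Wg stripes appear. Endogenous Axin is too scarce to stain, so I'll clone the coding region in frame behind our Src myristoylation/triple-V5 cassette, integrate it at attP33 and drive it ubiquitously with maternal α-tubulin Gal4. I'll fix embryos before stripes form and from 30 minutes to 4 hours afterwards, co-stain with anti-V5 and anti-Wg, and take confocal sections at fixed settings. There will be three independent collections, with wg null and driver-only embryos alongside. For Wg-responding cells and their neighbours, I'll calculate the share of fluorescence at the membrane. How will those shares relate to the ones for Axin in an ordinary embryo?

The Src myristoylation sequence is a membrane-targeting signal. Its N-terminal glycine receives a fatty acid during translation, and the neighbouring basic residues bind acidic lipids. So every Axin molecule made from that cassette will carry its own membrane anchor, whether or not the cell has seen Wg.

That means your membrane shares will probably be well above those of ordinary Axin, including before stripes form and in wg nulls. If Wg normally recruits Axin to its receptors, starting with much of it already there should compress the difference between responding cells and their neighbours. Tethering could also alter Axin turnover and signalling itself, so I can't see a correction factor that would recover the native values. Your controls will reveal background staining and Wg dependence, but neither removes the anchor's contribution.

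I'd rebuild it with triple-V5 alone, keep expression low so that binding sites aren't saturated, and check that Wg patterning stays normal. Tagging the endogenous locus would be better still if the signal is detectable. The imaging schedule can stay as planned.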